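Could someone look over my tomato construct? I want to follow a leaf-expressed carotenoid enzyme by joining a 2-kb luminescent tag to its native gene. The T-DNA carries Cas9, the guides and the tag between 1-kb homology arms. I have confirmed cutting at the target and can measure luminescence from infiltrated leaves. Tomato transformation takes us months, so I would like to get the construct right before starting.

The most useful change is to try a promoter on the donor at each end in turn. A bare donor like yours may yield no stable knock-ins. The intuitive fix, U6 before the left arm, may add nothing, while U6 at the opposite end can give a severalfold gain. Your tag's length is no reason to switch promoter class, since opening the duplex may not take a full-length transcript.

1. Make three otherwise identical donors. Leave one promoterless, give one U6 outside the left arm reading forward, and give one U6 outside the right arm reading backward. Put guide sites around each complete module so Cas9 frees it from the T-DNA.
2. Make sure the reporter is in frame and contains an intron, which prevents bacterial expression. Infiltrate with the same nuclease and guides, and read after two days. Divide each activity by the promoterless activity, in at least three independent experiments.
3. Advance the highest. A ratio near one counts only against that position and orientation. If screening fails, default to right-end reverse U6.
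4. Consider staggered-cutting vCas9 and tethering. To tether, flank the donor with piggyBac terminal repeats and fuse integration-defective piggyBac transposase to the Cas9 C-terminus, as an N-terminal fusion impairs cutting. Either may roughly triple transient signal, but the gains do not multiply.
5. Regenerate ln(0.05)/ln(1−p) plants for a 95% chance of at least one event at frequency p. Assuming 3%, that is about 100.
6. Sequence both junctions using primers outside the arms, then verify the full insertion and its segregation in progeny.

The evidence on placement is slim and does not establish the better end in tomato, so trust your own screen. The mechanism is also unproven, and you would need an inactive-U6 donor to attribute a gain to transcription.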